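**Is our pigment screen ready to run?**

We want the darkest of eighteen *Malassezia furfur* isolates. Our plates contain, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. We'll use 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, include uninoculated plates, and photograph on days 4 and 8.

**Best answer**

Most people would worry about the colour of the bile, but your uninoculated plates let you correct for that.

What caught my eye was measuring output in a minimal medium, where an omitted nutrient can hold back capable cells. Stretched mouse muscle, for example, detectably increases protein synthesis in complete medium but not in simple buffer, possibly for want of nutrients. Good *M. furfur* producers can likewise look weak on plain Tween 80 agar, perhaps because it lacks added sulfur.

That explanation requires something to be missing. Your recipe supplies glucose for carbon and sulfate for sulfur, with no peptone or ammonium competing with tryptophan, so it suits a single-medium screen. Run it as written, score each isolate against its tryptophan-free plate, and rank at a dose and day where colour hasn't saturated.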